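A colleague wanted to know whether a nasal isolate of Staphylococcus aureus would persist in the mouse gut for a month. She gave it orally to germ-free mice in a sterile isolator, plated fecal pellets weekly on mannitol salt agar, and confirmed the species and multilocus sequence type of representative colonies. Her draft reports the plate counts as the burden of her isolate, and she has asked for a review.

Report the counts as the burden of the inoculated isolate, as drafted. A matching sequence type can mislead when purchased mice with an intact microbiota already carry S. aureus of that type, because residents can give positive cultures even where inoculation failed. Such animals need screening by shipment and finer typing, such as spa sequencing. These mice were germ-free and stayed in an isolator, so there was no resident to mistake for the isolate. The species and sequence type checks are sufficient here.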